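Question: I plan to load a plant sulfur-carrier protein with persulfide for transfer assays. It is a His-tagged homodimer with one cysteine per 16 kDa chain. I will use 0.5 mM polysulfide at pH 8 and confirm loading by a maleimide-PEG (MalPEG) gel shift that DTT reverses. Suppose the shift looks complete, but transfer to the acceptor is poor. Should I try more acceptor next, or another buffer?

Best answer: Your evidence for the starting material comes from a chemical reaction that you trust to do just one thing. When a molecule has other susceptible bonds, a reaction can take another route and still give the expected signal. Chemists meet this when stripping methyl groups from certain sulfur-bearing biaryls: hot thiolate can expel a sulfur and close a ring, yet the methyl signals vanish just as planned.

Your equivalent of those vanishing signals is the reversible shift. With single-cysteine forms of a dimeric repressor, polysulfide can give entirely covalent dimer that becomes PEGylated monomer during labeling, probably because a sulfur bridge is cut. For your carrier this is only a suspicion, but you could be overestimating free persulfide and blaming the acceptor unfairly.

The shift supports added sulfur without establishing what form held it, so check that first. Divide the loaded carrier into an unlabeled portion, one given 1–5 mM MalPEG, and one given MalPEG followed by excess DTT. Run them together on non-reducing SDS-PAGE without boiling. If the unlabeled portion is monomeric, go on to vary the transfer conditions. If it contains dimer that disappears on labeling, revisit the loading conditions, judging crosslinking from that unlabeled lane.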